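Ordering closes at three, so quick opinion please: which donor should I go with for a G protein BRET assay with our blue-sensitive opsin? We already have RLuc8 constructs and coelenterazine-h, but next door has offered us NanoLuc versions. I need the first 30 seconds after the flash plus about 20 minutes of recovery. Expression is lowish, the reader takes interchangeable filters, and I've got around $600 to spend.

Take the NanoLuc versions and spend the money on furimazine. The extra brightness suits low expression and fast sampling, and the signal holds up better over 20 minutes than RLuc8 with coelenterazine-h. Assuming a Venus acceptor, use roughly 460/40 and 535/30 nm filters. Your existing BRET1 pair will probably do.

Either donor's blue glow can activate the opsin, so keep donor expression low and try Nano-Glo substrate at 1:500 to 1:1,000. Compare unflashed baselines with and without opsin, and check that the flash still gives a good response. Keep RLuc8 as the fallback, using brief 490 nm flashes if your opsin allows, since seconds near 440 nm can dim it and inflate the ratio for up to two minutes. With either donor, check that flashed opsin-free cells stay flat.

Add substrate under dim red light about five minutes beforehand. Flash inside the reader if possible and read a few wells every second or so, because loading the plate eats into your first 30 seconds.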